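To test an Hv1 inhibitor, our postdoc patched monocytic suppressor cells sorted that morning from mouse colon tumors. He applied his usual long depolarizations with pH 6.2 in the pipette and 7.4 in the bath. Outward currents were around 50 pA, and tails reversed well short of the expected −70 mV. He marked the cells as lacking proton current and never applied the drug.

Those cells may well have Hv1. Leak shifts such tiny tails toward zero reversal, so neither reversal nor a large amplitude should be required. He should replace the long steps, which appear poorly tolerated, with two-second ramps from −60 to +150 mV. From each sweep he should subtract a line fitted between −60 and −30 mV, then read near +145 mV. Identity should rest on a reversible threshold rise in acidic baths, about 40 mV per pH unit, together with roughly 75% block by 200 µM ClGBI, applied after the test drug.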